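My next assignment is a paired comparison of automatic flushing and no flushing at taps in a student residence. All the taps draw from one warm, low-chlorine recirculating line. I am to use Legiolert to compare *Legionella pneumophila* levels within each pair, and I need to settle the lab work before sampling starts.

My comparison assumes that color means the same thing at every tap. Yet false positives can dominate one point while another reads truly. That's known from only one port on a copper-silver PVC loop, but here it could mimic a flushing effect. Before binning trays, I'll run *L. pneumophila* qPCR on five to ten random positive wells each, plus a spiked aliquot, for every tap initially and for saturated, surprising or decisive trays afterward. If wells fail while the spike amplifies, I'll keep confirming that tap and judge flushing from plates and confirmed results.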